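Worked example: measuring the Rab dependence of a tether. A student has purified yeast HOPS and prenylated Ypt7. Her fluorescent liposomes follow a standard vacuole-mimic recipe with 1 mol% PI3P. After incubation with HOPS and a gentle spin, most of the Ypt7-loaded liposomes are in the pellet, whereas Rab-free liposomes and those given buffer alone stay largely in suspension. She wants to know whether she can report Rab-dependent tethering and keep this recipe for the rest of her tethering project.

She can do both. The customary 1–2 mol% PI3P becomes a problem when the tether is yeast CORVET, which needs about 10 mol% in a complete dilinoleoyl vacuole-mimic background and can otherwise appear inactive. Her complex, however, is HOPS, which tethers Ypt7-loaded liposomes of varied composition, so there is no reason to reformulate. She should calculate the tethered fraction as 1 − (supernatant fluorescence after spinning / fluorescence before) and report it beside both controls. The excess over those controls has its usual meaning: HOPS is tethering the liposomes through Ypt7.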